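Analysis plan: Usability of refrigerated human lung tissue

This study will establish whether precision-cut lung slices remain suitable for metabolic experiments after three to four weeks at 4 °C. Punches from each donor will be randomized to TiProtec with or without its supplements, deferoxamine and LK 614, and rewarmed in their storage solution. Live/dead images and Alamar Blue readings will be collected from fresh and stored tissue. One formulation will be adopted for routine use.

Selection will rest on Alamar Blue activity after rewarming at the intended storage duration. We will calculate 100 × (stored − blank) / (fresh − blank) and compare formulations within donors. Staining will not decide the choice, because membranes can stay intact while metabolism fails.

Our default will be to omit both supplements. These iron chelators make little metabolic difference at two weeks, but can leave activity roughly twofold lower at three and fivefold lower at four. Support for this default is thin, so our paired comparison will check it.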